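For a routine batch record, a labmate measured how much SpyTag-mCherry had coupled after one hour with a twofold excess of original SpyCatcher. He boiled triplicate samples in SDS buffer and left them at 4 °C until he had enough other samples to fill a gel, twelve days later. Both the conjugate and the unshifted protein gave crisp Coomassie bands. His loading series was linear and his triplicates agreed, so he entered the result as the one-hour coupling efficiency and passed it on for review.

His checks show that he measured the tubes' contents well, but they cannot show when the conjugate formed. Both partners remained for twelve days, and coupling can apparently proceed after boiling, possibly as SpyCatcher refolds. Identically stored triplicates would all share that upward bias.

He should change the entry to "at most" this value and repeat the reaction with a gel waiting, even if most lanes stay empty. At one hour, he should add SDS buffer, give the samples five minutes at 95 °C, and run them at once. The efficiency is one minus the ratio of the unshifted band to an equally loaded unreacted reference.

The old figure could be around twice the true one, but support for that size is slight, and halving it would be guesswork. If he wants to keep saving samples, he must first show that fresh and twelve-day aliquots of one incomplete reaction agree within replicate scatter. He must also show that partners boiled separately and then mixed yield negligible conjugate, both fresh and after that storage.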